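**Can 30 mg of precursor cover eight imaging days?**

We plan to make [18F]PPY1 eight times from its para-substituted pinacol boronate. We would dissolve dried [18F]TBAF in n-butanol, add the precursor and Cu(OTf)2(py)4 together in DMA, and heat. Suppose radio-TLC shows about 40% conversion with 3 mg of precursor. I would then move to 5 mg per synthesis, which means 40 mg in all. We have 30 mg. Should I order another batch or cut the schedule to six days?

**Best answer**

You should need to do neither. Let the copper and fluoride stir together for 5 minutes before the boronate goes in. With this precursor in n-butanol/DMA, that roughly doubles conversion at 3 mg (7 µmol). Going to 5 mg (12 µmol) with your planned order of addition gains less and uses two thirds more material.

Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate and take it up in 200 µL n-butanol. Add 4.9 mg Cu(OTf)2(py)4, equimolar to the boronate, in 100 µL DMA. Stir for 5 minutes at room temperature. Only then add 3 mg boronate in 300 µL DMA and stir at 110 °C for 10 minutes. Cool and quench with 1 mL water.

Expect around 80% conversion and a decay-corrected isolated yield near 50%. Once the pre-stir is included, 5 mg performs about the same as 3 mg.

Eight syntheses will take 24 mg, which leaves enough for two repeats. Keep all eight days and write the pre-stir into your batch sheet.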